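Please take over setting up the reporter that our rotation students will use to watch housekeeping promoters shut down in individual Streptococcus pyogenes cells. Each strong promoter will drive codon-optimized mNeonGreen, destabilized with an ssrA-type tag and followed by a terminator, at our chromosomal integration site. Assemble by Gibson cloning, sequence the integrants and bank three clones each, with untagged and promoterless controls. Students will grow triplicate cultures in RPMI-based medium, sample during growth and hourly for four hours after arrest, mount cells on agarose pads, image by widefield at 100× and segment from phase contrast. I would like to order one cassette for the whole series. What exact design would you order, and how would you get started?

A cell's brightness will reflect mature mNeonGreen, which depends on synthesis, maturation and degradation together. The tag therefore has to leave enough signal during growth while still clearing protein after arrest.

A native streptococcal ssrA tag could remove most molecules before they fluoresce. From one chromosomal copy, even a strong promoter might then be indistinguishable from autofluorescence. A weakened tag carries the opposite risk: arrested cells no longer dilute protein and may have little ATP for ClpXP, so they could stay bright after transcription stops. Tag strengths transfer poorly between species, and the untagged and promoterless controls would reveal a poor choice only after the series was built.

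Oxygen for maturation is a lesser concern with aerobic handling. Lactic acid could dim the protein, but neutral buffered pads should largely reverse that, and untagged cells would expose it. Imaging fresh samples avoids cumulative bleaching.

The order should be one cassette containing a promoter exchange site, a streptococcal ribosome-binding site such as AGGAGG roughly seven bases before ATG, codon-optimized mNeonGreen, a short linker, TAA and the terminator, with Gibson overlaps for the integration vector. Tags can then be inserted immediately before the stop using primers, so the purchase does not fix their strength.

Which endings deserve testing? The two possible failures are unequal. A bright cell that loses half its signal over three or four hours still shows shutdown, but a cell at background shows nothing. With single-copy expression and widefield imaging, even a conventional intermediate such as ASV risks being too dim. The comparison must therefore reach the mildest end of the range. LDD is regarded as stable in E. coli, but that label need not hold for streptococcal proteases.

Start by inserting the strain's own full ssrA tag ending in LDD, with an ASV version for comparison, behind one promoter. Image both beside the planned controls, then measure fading after a translation block in growing and arrested cells. Build the series with LDD if it is clearly visible and roughly halves within the window, accepting a stronger tag only if it is needed and still visible.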